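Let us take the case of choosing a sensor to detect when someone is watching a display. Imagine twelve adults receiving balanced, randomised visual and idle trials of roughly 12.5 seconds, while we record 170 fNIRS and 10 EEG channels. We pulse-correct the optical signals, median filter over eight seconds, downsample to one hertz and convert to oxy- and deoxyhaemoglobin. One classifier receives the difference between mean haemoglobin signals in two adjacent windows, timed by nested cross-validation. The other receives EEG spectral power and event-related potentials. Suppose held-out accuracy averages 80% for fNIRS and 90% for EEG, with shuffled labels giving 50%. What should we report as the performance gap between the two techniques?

We should report a gap of about ten percentage points in favour of EEG, 90% against 80%, for this task and these analyses. We should attach a confidence interval calculated from the twelve paired differences, since each person supplies both scores.

The comparison is fair because both sensors record the same people on the same randomised trials, and both classifiers are scored on held-out data. Nested cross-validation keeps the choice of windows from inflating the fNIRS score, and shuffled labels give the 50% we expect by chance.

We might wonder whether reducing the haemodynamic response to a difference between two means handicaps fNIRS. For that to explain the gap, the discarded detail would have to hold enough independent information to halve the error rate, from 20% to 10%. With a simple model of two equally noisy Gaussian classes, that takes roughly a 50% improvement in signal-to-noise ratio.

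The response offers little room for such a gain. After a stimulus begins, oxyhaemoglobin rises and deoxyhaemoglobin falls smoothly over several seconds, and what distinguishes watching from idling is mainly the size and location of that change. Our feature measures its size, the separate channels preserve its location, and tuning the windows accommodates its delay. Slopes, peaks and fitted response amplitudes would largely measure the same thing again, with the same slow fluctuations in blood flow mixed in. Another summary might move accuracy by a few points either way, but it is unlikely to close the gap or reverse the ranking.

For our display, then, both sensors detect watching well above chance, with EEG misclassifying about one trial in ten and fNIRS about one in five.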